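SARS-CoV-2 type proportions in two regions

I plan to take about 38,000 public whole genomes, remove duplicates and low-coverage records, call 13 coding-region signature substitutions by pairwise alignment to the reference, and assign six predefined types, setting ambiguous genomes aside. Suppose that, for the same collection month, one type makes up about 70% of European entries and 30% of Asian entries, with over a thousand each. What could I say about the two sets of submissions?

It helps to follow a genome from the patient to your percentage. Only some infections are sampled, only some samples are sequenced, and only some sequences are deposited. Outbreak investigations, traveller screening and a few prolific countries can dominate what remains. That could greatly distort an estimate of regional prevalence, but your question concerns the submissions themselves, so it limits the wording without undermining the comparison.

Next, each retained genome is aligned to the reference, and you might wonder whether skipping a multiple alignment loses or misreads signature sites. These genomes are roughly 99.9% identical to the reference, so a coding substitution is anchored by long stretches of matching sequence. A multiple alignment would add almost nothing. A nearby deletion or run of Ns could spoil an occasional call, but that would usually send the genome to your ambiguous pile. Closing a 40-point gap would take hundreds of wrong assignments with a strong regional bias, which this step has no plausible way to produce.

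Finally, low-coverage and ambiguous records leave the denominator, and amplicon dropout could remove one type preferentially. Even if you lost 10% in each region in the most unfavourable way, the original shares would be 63% and 37%. You would need to lose nearly 30% in both, with completely opposite biases, to erase the difference. Reporting exclusions by region will let readers see that margin.

You can therefore say that, among classifiable genomes collected that month, this type was about 2.3 times as common in European submissions as in Asian ones, a difference of about 40 percentage points. The nominal 95% margin on that difference is at most about four points, somewhat wider if entries are clustered. The two sets clearly differ in composition, although this alone establishes neither prevalence among all infections nor greater transmissibility.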